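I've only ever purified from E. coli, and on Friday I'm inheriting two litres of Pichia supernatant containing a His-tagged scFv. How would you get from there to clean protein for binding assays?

I'd use nickel affinity followed by size exclusion. The main difference from E. coli is that the medium needs conditioning, because it is acidic and contains components that interfere with nickel binding.

1. Spin at 10,000 g for 20 minutes, add 1 mM PMSF and keep it cold. Check expression by gel or anti-His blot.
2. Filter at 0.45 µm, concentrate tenfold by tangential flow (10 kDa), and exchange into 20 mM phosphate, 300 mM NaCl, pH 7.5.
3. Add 10 mM imidazole and load onto 5 mL of Ni-NTA, saving the flow-through.
4. Wash with 10 to 20 column volumes containing 20 mM imidazole, then elute with 250 mM.
5. If the eluate is yellow, Pichia pigment has probably stuck to the protein. Dialyse, rebind and wash with 20 column volumes of buffer containing 1% LDAO (a zwitterionic detergent), then 30 without, before eluting. Try a small portion first, checking that the colour goes and your scFv still binds antigen.
6. Run Superdex 75 in PBS and collect the monomer, around 27 kDa, since scFv dimers inflate apparent affinity.
7. Check purity by gel, measure A280 and snap-freeze aliquots. A higher smear suggests glycosylation, which you can test with PNGase F.

Without tangential flow, adjust to pH 7.5 and load directly onto a strip-resistant resin such as Ni Sepharose excel. Filter after adjusting, because phosphate salts often precipitate. If you only have ordinary resin, precipitate with 70% saturated ammonium sulfate and dialyse first.

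If you can't start on Friday, freeze the clarified supernatant, since proteases can clip the tag or linker over a weekend.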